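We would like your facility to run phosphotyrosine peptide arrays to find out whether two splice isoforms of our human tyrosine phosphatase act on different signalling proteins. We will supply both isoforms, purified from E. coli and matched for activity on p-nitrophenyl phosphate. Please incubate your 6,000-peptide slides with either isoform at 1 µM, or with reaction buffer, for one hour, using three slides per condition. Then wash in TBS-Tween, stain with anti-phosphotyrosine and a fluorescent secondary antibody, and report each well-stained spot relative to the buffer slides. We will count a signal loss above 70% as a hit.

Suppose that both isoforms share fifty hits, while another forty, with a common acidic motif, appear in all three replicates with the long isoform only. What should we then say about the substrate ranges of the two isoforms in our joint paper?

A dark spot on our slides means that the antibody failed to bind, which could happen because the phosphate is gone or because something is covering it. At 1 µM, your protein is probably in large excess over the peptides, and TBS-Tween is gentle enough to leave a tightly bound protein in place.

Matching on p-nitrophenyl phosphate makes it unlikely that the long isoform is simply the more active preparation. However, each tube may contain active enzyme alongside oxidised or partly folded molecules that contribute nothing to that assay. Active enzyme releases its product and washes away, whereas an inactive molecule that still recognises phosphotyrosine could stay and block the antibody. Even a small inactive share might suffice. The extra segment could also bind acidic peptides directly, especially if it is basic.

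I am less worried about poor printing or random slide variation, since the spots stain well in buffer and the difference appears three times. A contaminating E. coli phosphatase is possible, though I would expect it to be less selective. But neither the replication nor the shared motif separates catalysis from masking, because binding would also be reproducible and sequence dependent. Many tyrosine phosphatases do favour acidic sequences, so the difference may be real, but I cannot tell from these slides. The fifty shared hits carry the same ambiguity.

I would therefore write that both isoforms reduce antibody signal at fifty peptides, and that only the long isoform passes our threshold at forty more with an acidic motif. I would give the actual losses, since 75% against 65% means little.

Before we call that a broader substrate range, I would test several of the forty in solution, with a few shared hits as positive controls, measuring phosphate release over time at low enzyme concentration. Masking cannot produce free phosphate. If the long isoform is selectively faster on the acidic peptides, we can confidently report different peptide preferences and name the parent signalling proteins as candidate substrates.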